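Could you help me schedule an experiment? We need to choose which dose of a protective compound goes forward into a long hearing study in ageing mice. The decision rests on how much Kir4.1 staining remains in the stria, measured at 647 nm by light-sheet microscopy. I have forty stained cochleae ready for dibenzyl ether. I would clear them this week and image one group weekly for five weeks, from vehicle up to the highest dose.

That schedule could manufacture a dose response. Cochleae left in dibenzyl ether past one or two weeks gain nonspecific strial fluorescence, which can exceed true staining even while the dye survives. Your highest dose would wait longest and could look most protective. Moving to 790 nm would be worse, and randomisation alone leaves the false signal in place.

I would first test whether Kir4.1 is detectable in a spare cochlea cleared in ethyl cinnamate, which retains more pigment. If it is, take the others through 20, 40, 60, 80 and 100% ethanol for an hour apiece, then fresh 100% overnight. Give them at least a night in ethyl cinnamate and store them there, dark, at room temperature.

If it is not, use dibenzyl ether in weekly batches, imaging each within a week. Refrigerating the remainder in the dark in PBS with azide is sensible, though untested.

On either route, mix doses across sessions and avoid rocking, which can break the organ of Corti. Five weeks stretches the limited evidence for ethyl cinnamate, so confirm that strial intensity stays flat in no-primary controls before choosing your dose.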